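## Beating a Gaussian can mean losing less

When comparing fMRI smoothers, people usually match the full width at half maximum (FWHM), credit any advantage to respecting anatomy, and expect moderate smoothing to beat none. In motor mapping with 4 mm voxels at 6–12 mm FWHM, anatomically constrained smoothing does match a many-run average better than Gaussian smoothing. Yet both are worse than no smoothing on Dice overlap and absolute error. This holds for uncorrected maps and an unsmoothed reference that includes the scored runs, which may favor less smoothing. Smoothing also shifts z-values, which can worsen both scores even as correlation improves.

Equal FWHM, even when verified, does not mean equal averaging. A constrained smoother cuts connections across the white and pial surfaces, so it averages fewer voxels, especially when voxels approach cortical thickness. This weaker smoothing may partly explain why it outscores a Gaussian, but its contribution relative to reduced leakage isn't established.

## Where smoothing still helps

Both methods improve correlation with the motor reference at 3–6 mm, and at 3 mm the Gaussian beats constrained smoothing on correlation and error. In sensory mapping, both improve between-run reliability, and constrained smoothing keeps a larger share of active voxels in gray matter.

In simulations, constrained smoothing works better with smaller voxels. With submillimeter voxels, it recovers cortical regions better than a Gaussian of equal FWHM when the signal follows the same boundaries as the smoother. Whether the accuracy advantage holds in real high-resolution fMRI or at matched noise reduction isn't established, nor is whether masked Gaussians and surface smoothers behave the same way.

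## Match noise reduction before crediting anatomy

Include a no-smoothing arm and several widths per method, such as 3, 6, 9 and 12 mm. This shows whether an advantage is a gain or only a smaller loss, though it cannot separate anatomy from weaker smoothing. Build your reference from runs you are not scoring, which removes shared noise. Constrained smoothing likely violates random-field assumptions, so use permutation tests for inference.

Then smooth white noise with both methods at one FWHM on a subject's own voxel grid, and compare the remaining variance in gray matter. If the variances are similar, matching on FWHM is adequate. If the constrained variance is higher, narrow the Gaussian until they match, and rescore on held-out runs. The match is approximate because real fMRI noise is spatially correlated.

If the advantage vanishes, treat it as a benefit of smoothing less, and choose between the narrower Gaussian and no smoothing on the metric you care about. If it survives, credit anatomy, and use the constrained smoother at widths where it also beats no smoothing.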